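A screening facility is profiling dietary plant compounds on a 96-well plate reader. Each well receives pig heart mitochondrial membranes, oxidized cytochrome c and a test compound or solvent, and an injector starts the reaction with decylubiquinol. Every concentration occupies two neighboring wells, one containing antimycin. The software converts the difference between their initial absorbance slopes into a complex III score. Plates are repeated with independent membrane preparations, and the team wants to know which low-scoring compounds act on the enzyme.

Begin with what the reader detects, which is reduced cytochrome c from any source. Let E be the enzyme's rate and N the background while the enzyme works. The uninhibited well gives

T = E + N.

With the enzyme fully blocked, its neighbor gives only background, B. The score is therefore

S = T − B = E + (N − B).

Thus S equals E only if N equals B. A side reaction that adds equally to both wells cancels. However, a compound that reduces cytochrome c, oxidizes quinol or shuttles electrons between them competes with the enzyme for substrates. Blocking the enzyme can favor that route, making B exceed N despite identical doses. The score then understates E.

Since N is not observed separately, work with the measurable changes from solvent:

ΔS = ΔT − ΔB.

With T fixed, every unit gained by B is a unit lost from the score, exactly as though the enzyme had slowed. The procedure follows from this.

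1. Export T and B for every dose and preparation, and compute S.
2. Find each change from the same preparation's solvent wells, with confidence intervals across preparations.
3. Display T, B and S together against concentration in the same absolute units.
4. Determine which component moved, as this matters most. Declining T with constant B supports inhibition. Increasing B with constant T points to interference. If T declines and B increases, both may operate. An imprecise ΔT leaves the question open.
5. Wherever B increases, run membrane-free wells containing the compound with cytochrome c, with quinol and with both. Quiet wells cannot exclude a bypass that needs membranes.
6. Test catalysis independently, for example with an oxygen electrode, since a gain in N could hide a loss in E.

Report scores explained by B as suggesting nonspecific electron transfer, with inhibition unestablished. Where B is flat and membrane-free wells show no compound effect, the ordinary score is adequate.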